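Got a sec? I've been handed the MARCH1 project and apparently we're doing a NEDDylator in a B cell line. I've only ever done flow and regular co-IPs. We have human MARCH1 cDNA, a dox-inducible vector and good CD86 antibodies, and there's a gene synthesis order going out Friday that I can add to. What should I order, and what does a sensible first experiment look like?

I'd order MARCH1 fused to human UBC12 (UBE2M) through a flexible linker of about 15 residues, in both orientations, since both MARCH1 ends are cytosolic. Disable E2 binding with a RING point mutation so substrates survive, and keep the transmembrane segments in this pair, since they recognize CD86. Membrane-anchored fusions can express yet barely label, so also order two short ones: the C-terminal tail and the N-terminal region without the RING. These may miss CD86, so let the pilot decide. Add matching catalytically dead UBC12 C111S versions, an unrelated endosomal membrane protein fused to UBC12, and His-biotin-tagged mature NEDD8. Tag NEDD8 at its N terminus and give it a separate selection marker.

First, ask which fusions put NEDD8 on CD86. Confirm by flow that your cells express CD86 and that wild-type MARCH1 lowers it. Then make stable lines, usually by lentivirus, since B cells transfect poorly. Titrate dox from 10 to 1,000 ng/mL for 24 hours with a few micromolar biotin, and take the lowest dose giving clear expression.

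Lyse about 20 million cells per condition in 8 M urea with detergent, pull down on streptavidin and blot for CD86. Blot the inputs for total NEDD8 conjugates too. Success is more conjugates and CD86 enriched with the active fusion over both controls and uninduced cells. PNGase F collapses its glycosylation smear, making the shift easier to see.

If the fusions tag themselves but not CD86, try a longer linker and blot for HLA-DR beta, another substrate. Save mass spectrometry until one of them works.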